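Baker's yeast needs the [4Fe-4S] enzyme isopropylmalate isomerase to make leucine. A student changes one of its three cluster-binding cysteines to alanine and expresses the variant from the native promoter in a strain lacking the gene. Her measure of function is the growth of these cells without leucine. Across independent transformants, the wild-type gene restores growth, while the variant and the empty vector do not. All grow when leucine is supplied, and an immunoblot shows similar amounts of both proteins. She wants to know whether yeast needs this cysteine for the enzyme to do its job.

**Question 1. When can a single cysteine substitution look less damaging than it is?**

This can happen when purified protein is reconstituted anaerobically with excess iron and sulfide. The treatment may fill a site that holds its cluster poorly in cells or air, restoring most of the absorbance and much of the activity. One then compares spectra before and after reconstitution and tests double and triple variants.

**Question 2. Does that concern affect this student's result?**

It does not. She measured function in living cells, where the enzyme depends on the yeast's own cluster assembly machinery. Nothing was chemically reloaded, so she can compare the variant with the wild-type and empty-vector controls in the usual way. Removing more cysteines would add nothing to her answer.

**Question 3. What should she conclude?**

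The cysteine is required for the enzyme to support growth under these conditions. The immunoblot rules out missing protein, and rescue by leucine ties the defect to the expected pathway. She should report loss of function in cells, without claiming to have measured cluster content.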